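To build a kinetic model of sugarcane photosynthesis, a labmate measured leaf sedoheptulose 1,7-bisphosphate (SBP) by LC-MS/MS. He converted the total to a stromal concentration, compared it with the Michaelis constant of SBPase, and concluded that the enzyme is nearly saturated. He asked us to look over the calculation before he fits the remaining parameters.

First find out how much of that SBP labels. Give illuminated leaves ¹³CO₂ for up to an hour, confirm that neighbouring intermediates label strongly, and read SBP's unlabelled fraction, m₀, at its plateau. Use total SBP × (1 − m₀) as the estimated active amount.

Cassava and maize carry substantial apparent SBP that remains unlabelled, whether a sequestered pool or an analytical twin invisible to calibration. If sugarcane does too, his total overstates the substrate available. Lacking that measurement, he should fit without the SBP value and see which conclusions survive.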